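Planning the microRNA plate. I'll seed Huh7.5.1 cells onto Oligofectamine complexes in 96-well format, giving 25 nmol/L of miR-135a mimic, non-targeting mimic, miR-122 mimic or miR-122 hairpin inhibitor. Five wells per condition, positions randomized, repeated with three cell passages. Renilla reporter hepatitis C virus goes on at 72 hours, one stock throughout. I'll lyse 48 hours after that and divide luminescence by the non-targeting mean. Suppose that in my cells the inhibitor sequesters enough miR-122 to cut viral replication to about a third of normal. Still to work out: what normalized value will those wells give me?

Let's start with what makes the light. Renilla is translated from viral RNA, and by 48 hours the early burst from incoming genomes has faded, so the signal mostly follows replicated RNA. With an ordinary infection well above background and within the reader's range, a third as much replication gives about a third as much light.

Could the inhibitor run out over five days? In roughly 100 µL, we supply 2.5 pmol, or a few hundred million molecules per seeded cell, against something like ten thousand copies of miR-122. Even if only 0.1% reaches the cytoplasm and growth dilutes that tenfold, we have a few times more inhibitor than target. These stabilized hairpins last for days, and our premise already grants effective sequestration, so we have little reason to expect a rebound.

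Next we should ask whether we are partly counting cells, since toxicity would also lower luminescence. To pull 0.33 down to 0.25, the inhibitor wells would need to lose about a quarter of their cells relative to the control. But both get the same lipid, the same modest 25 nmol/L dose and the same time to approach confluence, so the general cost of transfection largely divides out. A hairpin differs chemically from the control mimic, but nothing here suggests selective toxicity on that scale. Even a 10% cell deficit would only take us to 0.30.

Finally, viral spread could widen the gap, or saturation of the control could narrow it. With roughly a day per cycle, 48 hours allows only limited secondary infection, and the reporter is normally still rising, so neither should dominate.

We should therefore expect the inhibitor wells to give a normalized value of about 0.33, with the non-targeting wells at 1. That is roughly a 67% drop in luminescence.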